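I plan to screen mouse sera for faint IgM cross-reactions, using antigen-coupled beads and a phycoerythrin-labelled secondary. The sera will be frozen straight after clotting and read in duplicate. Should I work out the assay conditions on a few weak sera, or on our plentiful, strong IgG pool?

Best answer: Use the weak sera, because crude sample enters your detection step. Whatever accompanies a target can depress its signal, and a convenient reference may conceal that. When plasma is digested with a protease, its small solutes hold back cleavage even in dilute runs.

Your likely interferent is complement, which can cut signals two- to tenfold. The strong pool would stay positive while faint cross-reactions vanished.

Dilution can recover abundant IgG, but scarce IgM may need heating. Laboratories differ on this, so split your sera, hold one portion at 56°C for 30 minutes, and compare both from 1:20 to 1:160. If heating separates weak sera from negatives better, adopt it, starting at 1:20. Set the cutoff three standard deviations above the mean of about 25 identically heated negatives.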